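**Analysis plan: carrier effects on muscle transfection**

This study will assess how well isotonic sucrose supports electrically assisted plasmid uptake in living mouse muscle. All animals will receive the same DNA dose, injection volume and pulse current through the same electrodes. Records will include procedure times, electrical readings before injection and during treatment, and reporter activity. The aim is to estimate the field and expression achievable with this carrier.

Pulses will follow injection immediately, using a stimulator armed in advance. Late treatments will be reported separately, since pooling them would understate the benefit. Despite a large bolus, conductance recovers about 40% of the way within one minute and fully within five, sometimes perhaps passing baseline. That recovery erases the field advantage at fixed current, and expression can halve after a minute. We will compute conductance as I/V and approximate relative field as G_baseline/G_pulse. As support for these timings is slim, separate muscles will provide checks at zero, one and five minutes.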